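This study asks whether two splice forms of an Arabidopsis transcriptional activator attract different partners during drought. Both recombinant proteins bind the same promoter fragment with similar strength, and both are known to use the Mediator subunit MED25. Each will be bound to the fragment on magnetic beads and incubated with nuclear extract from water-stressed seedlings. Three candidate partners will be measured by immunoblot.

**Input selection.** Protein amounts will be set separately for each splice form before any candidate is scored. Equal loading could reverse the ranking, because recruitment may peak at different doses and then decline, even with DNA to spare and free protein removed. Whether plant activators behave this way is uncertain, and the calibration will test ours.

With DNA, extract, volume, timing and washes fixed, each form will undergo the complete pulldown at zero and at twofold steps from about 0.06 to 4 µg. We will select the smallest amount giving near-maximal MED25 above background, widening the range if an endpoint is best. A second known coactivator must also recover well there.

**Comparison.** Three independent pulldowns at the selected amounts will be compared on one gel, with a factor-independent DNA-binding protein as loading control. We will report absolute recovery and (partner signal − no-activator signal) / activator remaining after washing, detected through a common epitope.

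**Interpretation.** Ratios will not be read as affinities. Differences will be checked at adjacent doses and by chromatin immunoprecipitation in seedlings.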